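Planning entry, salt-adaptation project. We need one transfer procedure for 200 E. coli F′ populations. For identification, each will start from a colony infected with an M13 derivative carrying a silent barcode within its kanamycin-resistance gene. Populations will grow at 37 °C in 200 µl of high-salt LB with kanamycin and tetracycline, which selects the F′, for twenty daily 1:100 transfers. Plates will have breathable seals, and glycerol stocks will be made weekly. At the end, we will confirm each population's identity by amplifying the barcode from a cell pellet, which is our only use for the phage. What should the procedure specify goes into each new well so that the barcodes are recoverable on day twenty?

A missing barcode on day twenty would most plausibly mean that the phage genome had been diluted out, lost under selection or left undetected. M13 establishes a chronic infection without lysing its host, and its genome replicates inside the cell and passes to daughters. Transferred cells therefore carry the barcode with them. Twenty 1:100 transfers amount to about 133 generations, with intracellular replication replenishing the genome throughout.

Infection has a growth cost, so cured cells could gain an advantage, but they also lose kanamycin resistance. High salt can weaken aminoglycoside action, although nothing stated suggests that selection would disappear. Evolution may favour reduced phage production or deletion of phage genes, yet neither matters for identification. The barcode lies within the selected gene, and a silent sequence offers little advantage to mutants that alter it.

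Salt or adaptation might also reduce F-pilus expression, even while tetracycline retains the F′. That would threaten a scheme requiring new infection each day, but inheritance needs no pilus. Fresh host cells would dilute the evolving lineage, and transferring only supernatant would discard it. Detection is similarly independent of virion production, because a pellet contains intracellular phage DNA suitable for PCR.

A misleading barcode could arise if free phage moved between wells. However, every population begins infected, and resident M13 strongly limits superinfection, so stray particles are unlikely to displace an established barcode under ordinary sterile handling.

Each new well should receive 2 µl of the previous day's mixed whole culture and 198 µl of fresh high-salt LB containing kanamycin and tetracycline. No additional phage or host cells are needed. The barcodes are very likely to be recoverable from the day-twenty pellets.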